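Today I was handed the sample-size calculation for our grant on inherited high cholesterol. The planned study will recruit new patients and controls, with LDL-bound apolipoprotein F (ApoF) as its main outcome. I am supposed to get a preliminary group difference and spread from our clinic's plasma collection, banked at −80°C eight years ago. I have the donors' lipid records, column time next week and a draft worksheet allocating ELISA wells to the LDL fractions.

Eight years in the freezer is the detail that changes my plan. Over that time, most of LDL's ApoF will have dissociated, even in tubes nobody has thawed, and it will run at about 96 kDa. Following the worksheet would give me values near zero in both groups, and I would base our recruitment target on noise.

The quantity I need is **ApoF in the LDL peak plus ApoF in the 96 kDa peak**. The HDL-associated pool at 470 kDa seems to survive storage, so I can credit the new peak to LDL and keep the 470 kDa material out of my sum.

I will choose patients and controls with matching storage times. After reserving plasma for lipids and total ApoF, I will filter at 0.45 µm, put 250–500 µL over two Superose 6 columns in series, and take 1 mL fractions. I should avoid pooling if possible, because it would hide the variation between donors.

The worksheet needs wells for every fraction from before LDL to beyond albumin. Cholesterol will show me LDL, and size standards will place the 96 kDa region. I will separate the three ApoF peaks at their valleys and total concentration times volume in each. Then I will divide my two-peak sum by the plasma volume loaded. For ApoF per particle, I need that sum in moles over moles of apoB from all of the LDL peak.

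Before trusting anything, I want the three peaks to recover roughly 90% or more of the input, and a fresh sample to lack the 96 kDa peak.

The reconstructed group difference and standard deviation can then enter the power calculation. Support for this approach is modest, and individual recovery is unproven, so the spread is especially uncertain. I will give a range of sample sizes and revisit it with our first fresh samples.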